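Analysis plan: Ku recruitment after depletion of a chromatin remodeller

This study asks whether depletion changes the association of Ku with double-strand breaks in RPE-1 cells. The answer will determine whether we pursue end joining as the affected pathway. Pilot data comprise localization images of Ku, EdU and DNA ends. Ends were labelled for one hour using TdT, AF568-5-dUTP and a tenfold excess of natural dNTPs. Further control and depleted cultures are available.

The tenfold excess of natural dNTPs over a bulky dye nucleotide, combined with a short reaction, makes the pilot unsuitable for this question. TdT appears to incorporate natural nucleotides much faster, leaving some tails wholly unlabelled. Ku at those breaks would seem to sit on intact DNA. The loss is of unknown size, so we will prepare new samples.

1. Cells will be pre-extracted, fixed and washed.

2. Each coverslip will receive about 100 µL of TdT buffer containing 50 µM AF568-5-dUTP, 10 µM total dNTPs and about 4 µL of TUNEL kit enzyme. Incubation will last 12 hours at 37 °C in a dark, thoroughly humidified chamber. The dye excess and long incubation are the essential changes.

3. Three PBS washes and a 30-minute block will precede the EdU click reaction and antibody staining.

4. Before the main experiment, we will vary dNTP concentration and duration on identically damaged samples. The recipe is only qualitatively optimized, and whether 10 µM should apply to each dNTP, or omission would be better, is unsettled. We will select conditions where background-subtracted cluster counts level off and no-TdT counts remain low.

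5. We will test specificity, because other free 3′ ends can be labelled and replication sites show above-chance signal even without treatment. Neocarzinostatin at 200 ng/mL for one hour should increase overlap with Ku. Hydroxyurea at 1 mM for four hours, which stalls forks with little breakage, should not.

6. To correct for crowding, one channel's clusters will be randomly repositioned within each nucleus 20 times. Enrichment equals observed overlaps divided by mean randomized overlaps, with 1 representing chance.

7. Enrichment will be compared with untreated cells within each group, and then between depleted and control groups. Conclusions will refer to detected breaks, since absolute detection efficiency is unknown.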